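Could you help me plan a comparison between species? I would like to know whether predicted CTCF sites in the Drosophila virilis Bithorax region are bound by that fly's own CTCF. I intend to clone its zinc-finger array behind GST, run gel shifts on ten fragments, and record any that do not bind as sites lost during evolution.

A shifted band appears when your particular protein preparation holds the probe, so a blank reflects the reagent as well as the DNA. In D. melanogaster, GST-fused CTCF fingers overlook some Bithorax sites that equally much full-length protein, by mass, binds. The same could happen in virilis, making a fingers-only blank inconclusive.

Include a known site, unrelated DNA and plain GST as controls, and use ChIP for any claim about occupancy in the fly. Clone the complete virilis protein and screen all ten fragments with it, beginning at 0.2 μg per reaction.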